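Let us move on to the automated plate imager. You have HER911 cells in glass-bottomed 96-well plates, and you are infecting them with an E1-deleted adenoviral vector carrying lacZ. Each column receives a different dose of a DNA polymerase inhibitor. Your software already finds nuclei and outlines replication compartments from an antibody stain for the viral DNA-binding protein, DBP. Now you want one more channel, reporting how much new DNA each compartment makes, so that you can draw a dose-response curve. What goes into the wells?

Put in 5-vinyl-2′-deoxyuridine, or VdU, and detect it with acridine orange–6-methyl-tetrazine, or AO-6MT. That pairing matters more than any setting on the instrument. Many of you would have picked the ethynyl analog EdC and a copper click kit. But in HER911 cells, as in HEK293, the vector replicates while EdC leaves its DNA near background. Even your drug-free wells would look inhibited. The cellular kinases may activate EdC poorly, although that is unproven. And don't borrow just any tetrazine dye. This one works because it slips between the bases, which makes the reaction far faster.

Begin with a few coverslips of your own HER911 cells. Try VdU doses up to 50 micromolar, and compare infectious yield with unlabeled cultures. You want signal that sits on DBP and is brighter than in infected cells given the probe alone. If DBP compartments stay dark while a positive control stains, suspect incorporation.

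Now for the plate. Pulse with 50 micromolar VdU, provided your pilot supports that dose, between hours 16 and 20 of infection. Give the wells 15 minutes in 3% paraformaldehyde, 10 minutes in 25 millimolar ammonium chloride, and 5 minutes in 0.5% Triton X-100. Stain DBP with a red or far-red secondary. Your lacZ reporter is convenient here, because GFP would overlap with acridine orange. Then add fresh AO-6MT, 50 micromolar in PBS, for 4 hours at 37°C. You need no copper.

Wash, image, and have the software measure probe intensity inside the DBP outlines. Keep infected wells without VdU on every plate, subtract their value, and express each dose relative to the drug-free wells.

Finally, resist the imager's live mode. Prolonged exposure to this probe stalls replication in living VdU-labeled cells, so you would be adding a second inhibitor. For a time course, fix a separate plate at each point.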